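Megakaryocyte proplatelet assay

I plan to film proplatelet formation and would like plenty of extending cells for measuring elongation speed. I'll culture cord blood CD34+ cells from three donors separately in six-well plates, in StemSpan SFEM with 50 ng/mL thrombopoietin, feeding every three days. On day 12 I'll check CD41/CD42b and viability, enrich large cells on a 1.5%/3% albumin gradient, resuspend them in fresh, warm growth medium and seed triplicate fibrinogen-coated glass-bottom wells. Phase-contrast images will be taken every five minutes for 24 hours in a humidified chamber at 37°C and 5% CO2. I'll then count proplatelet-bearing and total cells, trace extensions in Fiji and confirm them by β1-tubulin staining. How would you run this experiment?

What does a megakaryocyte go through on its way to our microscope? It spends twelve days maturing in thrombopoietin, settles through albumin, is resuspended and lands on fibrinogen. We need it to arrive healthy, with its extension phase still ahead of it.

Cord blood cells tend to be smaller, less polyploid and less prolific than adult megakaryocytes, so yield is our first concern. They do make proplatelets, however, and day twelve is a reasonable point to catch that beginning. We are checking markers and viability, enriching the larger cells and filming nine wells across three donors. Measuring speed requires enough traceable extensions, which even a modest responding fraction can provide.

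Next comes the transfer. Cells already extending may lose their processes or remain high in the gradient, but we mainly want mature, rounded cells whose extensions we can follow from the start. Albumin sedimentation is gentle, and any microtubule disturbance from brief cooling should reverse in warm medium. Fresh medium removes secreted factors, but it restores nutrients and thrombopoietin, and the cells have a full day to respond. Fibrinogen engages their αIIbβ3 integrin, supporting proplatelet formation and helping hold them in focus.

On the stage, they have warmth, humidity and carbon dioxide, with little light stress from phase contrast. At a rough elongation speed of one micrometre per minute, a tip moves about five micrometres between frames. We will miss brief pauses, but can readily measure net elongation. Some fragile extensions may break during staining, although by then their growth is already recorded.

I would go ahead as planned. The remaining risk is that one donor yields fewer extending cells than the others, and separate cultures will make that visible. I am fairly confident that we will be filming the cells during the stage we want to measure.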